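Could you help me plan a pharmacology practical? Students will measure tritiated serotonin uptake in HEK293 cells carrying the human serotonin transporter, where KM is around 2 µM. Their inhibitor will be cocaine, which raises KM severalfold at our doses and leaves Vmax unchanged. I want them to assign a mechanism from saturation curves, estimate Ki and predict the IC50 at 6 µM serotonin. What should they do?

The usual approach is to read the mechanism from changes in KM and Vmax, and its weak point is a KM that seems to stay put. Noribogaine looks noncompetitive in these cells for that reason, yet becomes about three times more potent when high serotonin is present during both preincubation and uptake. A compound with that pattern needs extra inhibition curves at low and high substrate, with and without substrate preincubation.

Cocaine clearly raises KM, so the standard reading holds. Saturation curves and IC50 comparisons both identify it as competitive, and your students need only the former.

1. Choose an uptake time within the linear range, so that the counts represent initial rates.
2. Prepare about eight serotonin concentrations from 0.2 to 60 µM. Extend the range if the inhibited curves do not approach a plateau.
3. Run the series in triplicate with vehicle and with two or three cocaine concentrations. Keep cell number, temperature and drug exposure time the same throughout.
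4. Include wells with a fully blocking dose of paroxetine at each serotonin concentration to measure background.
5. Stop uptake with ice-cold washes, lyse the cells, count the radioactivity and subtract the background.
6. Fit each curve to v = Vmax × S/(KM + S), where S is the serotonin concentration. Students should see apparent KM rise with cocaine while Vmax holds within error.
7. Fit all the curves together with a shared Vmax and apparent KM = KM × (1 + I/Ki), where I is the cocaine concentration.
8. Calculate IC50 = Ki × (1 + S/KM). With a KM of 2 µM and 6 µM serotonin, this is four times Ki.

Have the class report competitive inhibition, the fitted Ki with its confidence interval, and the calculated IC50.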